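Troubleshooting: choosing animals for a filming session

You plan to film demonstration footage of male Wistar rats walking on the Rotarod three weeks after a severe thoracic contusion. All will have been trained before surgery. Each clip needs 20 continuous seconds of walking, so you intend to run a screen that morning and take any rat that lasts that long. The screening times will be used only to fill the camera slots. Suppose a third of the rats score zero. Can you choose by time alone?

Zeros arise when a rat grips and immediately falls, or when it never grips at all, as happens in some trained rats after this injury. Pooling the two causes trouble when latency is used to estimate recovery or compare treatments, since an animal that does not grip could be reluctant or could lack the ability.

Your screen only selects rats that will supply footage that day. A rat that won't walk and one that can't are equally unsuitable. Leave the zeros as recorded and book the animals that reach 20 seconds.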